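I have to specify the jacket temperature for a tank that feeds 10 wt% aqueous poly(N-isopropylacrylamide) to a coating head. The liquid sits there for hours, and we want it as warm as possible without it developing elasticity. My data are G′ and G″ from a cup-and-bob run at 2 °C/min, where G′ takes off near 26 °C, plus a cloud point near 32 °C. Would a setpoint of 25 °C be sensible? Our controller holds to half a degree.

Curves like yours pair the liquid's mechanical response with the temperature of a sensor that may be warming on a different schedule. During steady heating, the reading is off by about the rate times the sample's lag minus that rate times the sensor's lag. A sensor half a minute behind the liquid would put your onset a degree too low, costing you usable range. Another arrangement could put it too high, erasing your margin.

Settle this before specifying the jacket. Measure unused solution at 0.2, 0.5, 1 and 2 °C/min, and adopt the onset shared by the slowest runs, slowing further if they disagree. Results vary among labs and the sensor explanation remains untested, so compare the display against a thermocouple in the sample.

Use that plateau as your ceiling. It can mark pre-gel association, which brings elasticity while the feed is still clear and ungelled, so the cloud point is too generous a limit. Subtract your 0.5 °C control band, the measurement uncertainty and any hot-spot allowance. Finally, hold a portion at the proposed setpoint for the full residence time and verify that G′ stays flat.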